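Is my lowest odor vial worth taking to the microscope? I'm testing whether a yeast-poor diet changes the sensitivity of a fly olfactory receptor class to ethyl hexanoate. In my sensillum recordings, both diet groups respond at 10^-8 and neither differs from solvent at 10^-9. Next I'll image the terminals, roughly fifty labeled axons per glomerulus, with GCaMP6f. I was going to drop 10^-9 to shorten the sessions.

Keep it, and add a weaker vial. Your electrodes could easily miss one extra spike per neuron. Imaging collects that increment from fifty axons at once, an advantage that averaging a dozen sensilla won't match.

Check the arithmetic with d′ = Δr√N/σ. Take the rate increase Δr from what your confidence interval and dose-response curve allow, and σ from the trial-to-trial standard deviation of firing rate. If those were 1 Hz and 3 Hz, one neuron would give 0.33 and N = 50 would give about 2.4. That is a ceiling, since shared fluctuations and imaging noise eat into it. The experimental support is narrow, too, so test it on your rig.

Draw one region around the labeled glomerulus, average repeated puffs per fly, and look for ΔF/F that beats solvent and climbs with dose.

For the diet question, neither a calcium difference nor its absence is decisive. Compare spike dose-response curves for both diets. If they disagree with imaging, consider presynaptic inhibition, synapse number and terminal calcium handling before claiming a hidden change in the antenna.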